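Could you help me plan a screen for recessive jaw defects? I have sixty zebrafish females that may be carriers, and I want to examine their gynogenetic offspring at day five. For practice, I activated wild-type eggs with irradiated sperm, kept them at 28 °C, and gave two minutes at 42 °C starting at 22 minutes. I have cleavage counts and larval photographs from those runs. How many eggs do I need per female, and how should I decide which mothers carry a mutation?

Settle the shock time first, because heat damage can both remove larvae and resemble the defects you want to find. At 22 minutes, embryos are entering mitosis and tolerate heat badly, even though their genomes may double. They cope best in the roughly two-minute pause after pronuclear fusion and before prophase, so make 18 minutes your working time.

1. Use wild-type eggs, fertilized in vitro and held at 28 °C. Transfer them between baths in a mesh-bottomed tube to keep the pulse sharp.
2. Preserve unshocked samples at two-minute intervals between 10 and 30 minutes. Label DNA, α-tubulin and γ-tubulin to see when fusion finishes in your hands.
3. Divide several activated clutches among starts from 12 to 24 minutes, two minutes apart. The evidence for the 18-minute advantage is modest, and this checks it.
4. At 35–45 and 50–60 minutes, pick embryos one division behind controls, whichever cleavage stalled. Reject any with irregular furrows or acellular patches.
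5. Score shape at one day, then jaws and swim bladders at five to seven days. Choose the time by larval health, and note its background rate of jaw defects.
6. Check that spreads show 50 chromosomes and that a marker carried by the sperm donor is absent.
7. Record every denominator. Multiply the clean stall fraction by the fraction of those looking normal and the fraction of those inflating bladders. This gives healthy larvae per egg, which need not peak where larvae are healthiest.

Half of a carrier's fully homozygous offspring should be mutant. With full penetrance and equal survival, seven scorable larvae leave under a 1% chance of seeing none. Divide seven by your yield for a minimum egg number. In the screen itself, examine uninflated larvae too, since jaw mutants may fail to inflate. Flag mothers whose offspring share a consistent defect above background, and confirm by ordinary crosses.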